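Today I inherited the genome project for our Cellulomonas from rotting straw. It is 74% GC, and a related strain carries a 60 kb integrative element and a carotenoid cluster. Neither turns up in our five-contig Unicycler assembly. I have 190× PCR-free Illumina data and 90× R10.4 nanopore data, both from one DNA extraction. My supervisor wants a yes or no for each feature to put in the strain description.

What would a "no" rest on? So far, it rests on a graph made from Illumina reads. Unicycler brings in the long reads afterwards, so sequence that was badly represented at the start can stay missing. With GC this high, whole clusters can vanish even from a deep PCR-free run. I need an assembly that never depended on that graph.

That makes Canu, with only the nanopore reads, my main task. I will also run it at 30×, 50× and 70×. If size and contiguity are still climbing at full depth, I cannot assume it is complete.

Do I need Pilon? With older chemistry I would, because indels wreck gene predictions. R10.4 above roughly 40× should gain little. It could not fix places without uniquely mapped short reads anyway, so I will treat frameshifts there cautiously.

Next I will align the assemblies, set aside contaminants and repeated contig ends, subtract the hybrid length from the Canu length, and divide by the hybrid length. If the surplus has normal nanopore coverage and hardly any Illumina coverage, library bias is likely. There may be no surplus. Findings are limited and inconsistent across labs, and hybrids can do very well from 30% to 68% GC, so I must measure this for our strain.

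Both versions get annotated, because Canu could miss something too, such as a small plasmid. I will match features by DNA alignment so that frameshifts cannot disguise them, and flag anything split or touching a contig end.

Then I will place the raw long reads on the relative's genome. Coverage right through a feature means yes. No specific coverage, preferably with reads linking the two flanks, means no, provided Canu agrees. Anything unsettled goes to my supervisor as "not detected in this assembly", with the method stated.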